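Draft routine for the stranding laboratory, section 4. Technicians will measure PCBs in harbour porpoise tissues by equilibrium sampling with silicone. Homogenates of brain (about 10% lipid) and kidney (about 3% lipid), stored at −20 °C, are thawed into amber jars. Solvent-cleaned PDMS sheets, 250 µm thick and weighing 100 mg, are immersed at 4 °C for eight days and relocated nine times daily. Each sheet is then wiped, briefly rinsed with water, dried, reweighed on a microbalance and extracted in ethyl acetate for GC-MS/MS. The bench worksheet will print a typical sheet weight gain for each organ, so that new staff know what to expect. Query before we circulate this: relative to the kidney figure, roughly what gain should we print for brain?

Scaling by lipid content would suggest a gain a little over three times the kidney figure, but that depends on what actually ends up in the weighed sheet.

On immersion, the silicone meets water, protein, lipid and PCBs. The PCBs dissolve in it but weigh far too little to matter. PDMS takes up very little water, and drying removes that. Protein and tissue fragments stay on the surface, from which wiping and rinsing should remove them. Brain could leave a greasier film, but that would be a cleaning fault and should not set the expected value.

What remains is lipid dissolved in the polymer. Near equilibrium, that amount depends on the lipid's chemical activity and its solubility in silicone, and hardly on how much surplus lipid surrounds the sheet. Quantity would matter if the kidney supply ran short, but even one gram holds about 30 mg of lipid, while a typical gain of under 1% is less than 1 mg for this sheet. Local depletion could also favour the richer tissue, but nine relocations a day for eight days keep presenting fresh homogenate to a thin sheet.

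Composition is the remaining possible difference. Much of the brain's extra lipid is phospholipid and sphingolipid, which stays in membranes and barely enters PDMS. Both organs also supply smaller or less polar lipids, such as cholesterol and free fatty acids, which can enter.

How much does each of those contribute to the weighed sheet? A calculation would need the amount of each lipid class in each organ, how firmly the tissue holds it, and how well it dissolves in silicone at 4 °C. The routine gives none of these. Brain's abundant cholesterol could put it ahead, or its scarcity of storage fat could put it behind, and nothing requires those effects to cancel. Reasoning therefore removes the threefold multiplier but supplies neither a direction nor a size.

The missing figure comes only from experimental measurement, in which sheets gained about half as much in brain as in kidney, despite the kidney being leaner. The cause has not been established.

The worksheet should print about 0.3 mg for brain and 0.6 mg for kidney per 100 mg sheet. These are rough expectations with a limited basis, and an individual animal may reverse the order. Technicians should use each sheet's own measured gain when correcting its PCB result for absorbed lipid. Comparing brain and kidney sheets from the same animals in the first batch will show whether the printed ratio holds in this laboratory.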